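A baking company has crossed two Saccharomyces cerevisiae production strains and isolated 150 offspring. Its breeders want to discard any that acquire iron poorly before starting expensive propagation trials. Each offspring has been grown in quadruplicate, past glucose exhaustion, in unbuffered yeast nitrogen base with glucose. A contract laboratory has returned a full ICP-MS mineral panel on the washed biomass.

Most people would discard the offspring containing least iron. That assumes content tracks uptake capacity, but in ample medium, cells with defective high-affinity uptake can still reach ordinary totals. Their copper, cobalt, manganese and zinc may be ordinary too.

A useful signal must therefore respond to the shortage without being corrected by the cell. Molybdenum is a candidate, since the medium supplies it, yeast has no use for it, and limiting iron or copper raises it. The mechanism is unknown.

It follows that high Mo should first suggest iron deficiency, possibly secondary to copper supply. Because Mo-only evidence comes from one screen, and industrial strains can instead show reduced Fe or Cu, those decreases must count too.

First check that iron limitation and FET3, FTR1 or CTR1 deletion raise Mo in your background. Then adjust for biomass and plate and take Z = (offspring value − reference median) / robust standard deviation. Flag Mo beyond +3.5, or Fe or Cu beyond −3.5.

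Finally, faulty mitochondria are the main competing cause, often lowering K and Mn. Before discarding anything, test growth with an iron chelator and on glycerol, with and without added iron or copper.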